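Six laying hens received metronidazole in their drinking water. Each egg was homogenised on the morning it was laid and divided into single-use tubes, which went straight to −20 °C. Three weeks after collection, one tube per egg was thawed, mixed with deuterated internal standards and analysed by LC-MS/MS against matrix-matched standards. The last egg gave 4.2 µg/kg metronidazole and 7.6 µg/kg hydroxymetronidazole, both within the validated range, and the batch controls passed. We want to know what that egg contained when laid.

Report 4.2 and 7.6 µg/kg as measured, together with the storage time and temperature.

To see why, follow the residue from egg to detector. The egg starts at concentration C₀ and retains a fraction f during storage, so the analyst extracts material containing f × C₀. The internal standard enters only then and compensates for subsequent losses. Calibration therefore returns C = f × C₀, which equals the original concentration only when f is close to 1.

That condition fails in a refrigerator. After a month at 4 °C, f is roughly 0.4 for metronidazole and 0.25 for its metabolite, and low residues can vanish altogether. Such samples need a method and calibration range chosen for what will remain.

These tubes, however, went to −20 °C on the day of laying, stayed there for three weeks and were thawed once. Both compounds keep for a month at that temperature. Thus f ≈ 1 and C ≈ C₀, so the ordinary reading of the calibration curve answers the question.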